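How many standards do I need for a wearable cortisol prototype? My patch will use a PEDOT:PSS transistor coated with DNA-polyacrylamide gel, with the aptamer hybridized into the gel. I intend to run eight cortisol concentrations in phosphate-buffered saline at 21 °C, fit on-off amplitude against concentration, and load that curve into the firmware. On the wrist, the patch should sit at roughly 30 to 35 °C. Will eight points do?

**Best answer:** That curve could report rising cortisol as falling cortisol, however many points it has. With this construction, cortisol can lower the amplitude near 20 °C and raise it near 35 °C. Only two sequences are known to flip so far, and one also stops responding at 25 to 30 °C.

Before making standards, record the direction of the response at about 21, 25, 30 and 35 °C. Give one near-saturating dose, well above the solution dissociation constant because immobilization can weaken apparent affinity. Responses should repeat while vehicle-only and nonspecific DNA controls remain flat. If those flip too, look for an artifact.

Should the signal disappear, isothermal titration calorimetry at that temperature, against a dilution control, will tell you whether the free aptamer still binds. Build a separate curve at each responsive temperature, and repeat the check in sweat, where the behavior isn't established.

If the sign holds at wrist temperatures, use that polarity. Otherwise, though neither fix has been proved, try an aptamer that keeps its sign, or thermostat the patch outside the silent range and calibrate it there.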